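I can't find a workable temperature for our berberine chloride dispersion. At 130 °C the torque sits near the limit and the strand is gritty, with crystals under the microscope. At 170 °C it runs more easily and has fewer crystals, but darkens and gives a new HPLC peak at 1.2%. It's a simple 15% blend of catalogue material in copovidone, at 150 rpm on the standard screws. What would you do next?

I'd drop to 5 to 10% drug, add a plasticizer and run at 140 to 150 °C. Berberine chloride decomposes around its melting point, so it has to dissolve in the polymer, and 15% of this salt may be more than copovidone can take at a safe temperature. The torque at 130 °C is unsurprising, since that is only about 25 °C above the polymer's Tg.

Before running, get TGA, DSC and XRPD on your bottle. Catalogue berberine chloride is usually a hydrate, so a second possibility is that it dries early in the barrel, leaving a slowly dissolving anhydrate before the polymer softens. The third is simply coarse crystals, which would fit the grittiness.

A hot-stage screen should separate these. Hold 5, 10 and 15% blends at 145 °C for five minutes under crossed polarizers, using both as-received and finely ground drug. If only low loadings clear, solubility is the limit, while improvement on grinding points to particle size. Also heat blends in open and sealed pressure-rated pans. Fewer crystals in the sealed pan suggests the water is worth keeping.

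For the next extrusion, use the highest loading that cleared, sieved below about 75 µm, with 5 to 10% PEG 1500 or sorbitol. Stay at 150 rpm with two moderate kneading sections. If water helped, try 3 to 5% as the plasticizer instead, keep the mixing zone near 120 °C between melt seals, and vent only afterward. Measure the melt temperature, because shear can take it well above the setpoint.

If that fails and heated XRPD shows your hydrate turning disordered as it dries, try feeding it into premelted, cooled polymer just before a strong kneading block, so it can dissolve before recrystallizing. This is a long shot, as even plasticized copovidone may be too stiff that cool.

Check the new peak against berberrubine, the red demethylation product that berberine forms on heating. A match calls for less heat and time, and an antioxidant is unlikely to help.

If crystals persist at a useful loading, spray dry from methanol or aqueous ethanol. Do compare dissolution with the plain blend first, though, because berberine absorption is limited largely by permeability, efflux and metabolism, and a fine crystalline dispersion may serve you just as well.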